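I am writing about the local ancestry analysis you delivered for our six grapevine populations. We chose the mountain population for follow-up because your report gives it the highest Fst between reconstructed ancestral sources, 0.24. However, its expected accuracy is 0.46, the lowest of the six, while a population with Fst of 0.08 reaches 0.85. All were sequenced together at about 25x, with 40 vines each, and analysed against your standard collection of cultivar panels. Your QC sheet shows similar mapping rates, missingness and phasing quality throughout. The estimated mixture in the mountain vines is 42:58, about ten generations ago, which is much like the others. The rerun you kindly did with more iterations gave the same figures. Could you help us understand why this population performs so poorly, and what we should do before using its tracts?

The likeliest explanation is that our cultivar panels cannot distinguish your mountain vines' two ancestors, possibly because wild sylvestris is missing. The model recognises sources through the panels, so if each panel is about equally related to both, accuracy can be poor despite high source Fst. More iterations cannot fix that.

Please hold off using the tracts. We should first compare panel contrast, Rst, across all six populations. This averages (Fa − Fb)² / (0.5 × (Fa + Fb)) over panels, where Fa and Fb are a panel's Fst to each source. It is a rough diagnostic with no established cutoff, but a comparatively low value would implicate the panels, especially if the same one is closest to both sources.

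We should then rerun with wild and local accessions, check the date independently, and validate on simulated 42:58 mixtures of that age, withholding their sources from the panels. We should also check for clones and close relatives, which can masquerade as a distinct source and inflate Fst, and keep one of each.

If accuracy stays low, the population scoring 0.85 is the better choice for follow-up, subject to the same validation.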